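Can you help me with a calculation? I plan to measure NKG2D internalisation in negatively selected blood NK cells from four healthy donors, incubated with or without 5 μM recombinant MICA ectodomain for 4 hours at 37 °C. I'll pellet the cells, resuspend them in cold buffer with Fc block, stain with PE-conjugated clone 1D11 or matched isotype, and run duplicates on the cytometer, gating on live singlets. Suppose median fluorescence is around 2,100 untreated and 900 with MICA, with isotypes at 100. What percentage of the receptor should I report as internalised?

Let's subtract the isotype first. We have 2,000 untreated and 800 treated, so specific staining falls by 60%. To call that internalisation, we need 1D11 to detect every receptor still on the surface.

But 1D11 is a blocking antibody that competes with MICA. With a dissociation constant of roughly 1 µM, 5 µM MICA occupies around 80% of receptors. Does it leave before we stain? Monomeric MICA dissociates quickly when warm, so thorough washing would help greatly. Here we only pellet and resuspend in the cold, which slows release, and a 5–10% carryover would leave 0.25–0.5 µM competing. The antibody will gain ground during staining, but any aggregated MICA will cling. Masking just a quarter of the remaining receptors would make a true 47% loss look like 60%, and we cannot assume it is smaller.

We should therefore report a 60% reduction in 1D11 staining, with the internalised percentage still undetermined. To measure it, we incubate matched cells with and without MICA on ice, where endocytosis stops, and wash all samples thoroughly and identically. If the cold pair match, the warm loss reflects surface downregulation. If they differ, we need a validated noncompeting antibody or acid stripping before staining. Imaging can then confirm that the receptor moved inside.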